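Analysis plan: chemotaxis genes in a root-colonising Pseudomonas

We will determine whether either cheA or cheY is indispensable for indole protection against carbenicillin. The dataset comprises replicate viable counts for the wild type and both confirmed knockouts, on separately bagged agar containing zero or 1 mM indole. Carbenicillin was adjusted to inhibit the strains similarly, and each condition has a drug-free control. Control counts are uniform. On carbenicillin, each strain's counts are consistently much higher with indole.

Each count reflects how one genotype survives at one indole concentration. Had a knockout shown no benefit, its protective range might simply have moved, and we would have titrated indole. Here both knockouts benefit at the concentration already used, leaving no missing response to explain.

We will therefore analyse the plates in hand. For each replicate, we will calculate log10 survival relative to the drug-free control and subtract the zero-indole value from the 1 mM value. Means and confidence intervals will accompany the conclusion that neither gene is individually indispensable.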